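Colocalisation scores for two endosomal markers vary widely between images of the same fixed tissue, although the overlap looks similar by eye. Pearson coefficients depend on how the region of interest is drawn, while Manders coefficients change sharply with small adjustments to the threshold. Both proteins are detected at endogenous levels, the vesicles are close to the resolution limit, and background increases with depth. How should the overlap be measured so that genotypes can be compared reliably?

I would switch to an object-based measurement: detect vesicles independently in each channel in 3D, then report the fraction of A vesicles with a B partner, and the reverse. This depends much less on background and outlines than either coefficient.

Acquire unsaturated, sequential stacks at about 60 nm per pixel and 200 nm per step, within a fixed depth range. Correct chromatic shift with multicolour beads and check bleed-through with single stains. Detect spots with a Laplacian of Gaussian filter, as in TrackMate, which suppresses diffuse background. Set the cutoff relative to local noise, ideally checked against knockdown tissue, and apply that rule throughout.

Start by pairing centres within 250 nm laterally and 500 nm axially. One protein labelled in two colours shows the best score you can expect. Estimate chance overlap by randomising positions within each cell's cytoplasm and subtract it, since crowding alone raises the score.

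Process genotypes together, analyse blind and treat animals as replicates. Report vesicle number and size too, and confirm that the result survives modest changes in both cutoffs.

If one marker is too dim to detect as spots, measure its intensity within the other's vesicles against a surrounding shell. Masks also suit enlarged, ring-shaped endosomes better than centres do. If vesicles are too crowded to separate, try Airyscan or expansion microscopy.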